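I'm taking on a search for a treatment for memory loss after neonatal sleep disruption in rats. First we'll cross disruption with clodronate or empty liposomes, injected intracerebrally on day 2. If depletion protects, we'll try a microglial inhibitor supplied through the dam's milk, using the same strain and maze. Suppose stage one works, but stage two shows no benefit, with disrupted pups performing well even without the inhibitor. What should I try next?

Raising the dose would be pointless with no deficit to treat. What would differ between the stages is the treatment given to the controls. If a supposedly neutral treatment supplies part of an injury, the injury vanishes when that treatment is dropped, however convincing the earlier rescue seemed.

Stage one's controls get anesthesia, a needle and empty liposomes, which can alter microglia in newborn rats. Stage two's get none of these. Clodronate might therefore prevent a deficit that requires lost sleep plus the injection, and I'd be screening drugs against something sleep disruption alone doesn't cause. That's only a conjecture, and ordinary cohort variation could look the same.

My next experiment would be a single cohort, with disrupted and undisturbed pups each divided among no injection, saline, empty liposomes and clodronate. I'd compare disruption effects within each sex by interaction contrasts. Impairment with empty liposomes alone would suggest a vehicle interaction, while impairment in just the two injected controls would implicate the procedure. I'd return to inhibitors once all three controls show a similar deficit that depletion reduces.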